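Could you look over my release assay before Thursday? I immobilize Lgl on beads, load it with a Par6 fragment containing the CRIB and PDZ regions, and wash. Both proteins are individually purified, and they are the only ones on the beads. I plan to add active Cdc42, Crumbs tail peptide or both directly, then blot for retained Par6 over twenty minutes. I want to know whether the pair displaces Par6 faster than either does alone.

Your plan is sound. Direct addition misleads when the beads carry aPKC stalled on Lgl, because the washed kinase behaves as though it has lost its ADP, and ATP then bypasses the regulated step. That assay needs Mg-ADP preloading. Your beads contain no kinase, so there is no such pocket to refill. Take time zero, add the regulators directly, and sample alongside a buffer-only control. Divide Par6 by Lgl in each lane, normalize to time zero, and compare the early slopes for the pair and each regulator alone.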